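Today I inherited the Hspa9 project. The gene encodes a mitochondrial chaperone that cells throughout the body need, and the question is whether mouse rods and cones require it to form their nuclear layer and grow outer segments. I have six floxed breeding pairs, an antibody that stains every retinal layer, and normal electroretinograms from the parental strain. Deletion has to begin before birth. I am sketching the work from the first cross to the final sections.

My most consequential decision is the driver. The 12-kb promoter Crx-Cre starts early enough, around embryonic day 12.5, but it would also remove Hspa9 from the retinal pigment epithelium (RPE) and parts of the brain. I could get whorls, runts, and early deaths, then blame photoreceptors. The 219-kb BAC-Crx-Cre has no detectable RPE activity and can expose an outer segment defect while leaving lamination and growth intact. Either could flatten an electroretinogram, so recordings would never alert me to a poor choice.

1. I will order BAC-Crx-Cre by its full name and get the construct confirmed in writing.
2. I will breed it to a tdTomato reporter and look for red photoreceptors with unlabeled RPE. Bipolar cells express Crx, so I will score them as well.
3. I will cross Cre-positive flox/+ mice with flox/flox mice. Assuming no linkage, one pup in four will be a knockout and one in four a Cre-negative flox/flox control. Fertile knockouts bred to flox/flox mates would raise both shares to half.
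4. I will check HSPA9 loss by immunostaining, because the inner retina could hide it completely on a whole-retina blot.
5. On postnatal day 9, I will assess lamination and use electron microscopy to inspect basal bodies, connecting cilia, and the first discs.
6. I will record electroretinograms near day 15 and section again near day 17. By four weeks, a flat trace could simply mean that the cells have died.

Whorls, low weight, or misaligned teeth will send me looking for deletion beyond the neural retina. Healthy heterozygotes will not reassure me, since one allele can conceal it. If true knockouts look normal, I will consider compensation by a related chaperone.

This reasoning rests on a single gene pair, and the RPE has not been proved to cause the whorls. Cre timing or efficiency might contribute, so my reporter and staining checks stay in the plan.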